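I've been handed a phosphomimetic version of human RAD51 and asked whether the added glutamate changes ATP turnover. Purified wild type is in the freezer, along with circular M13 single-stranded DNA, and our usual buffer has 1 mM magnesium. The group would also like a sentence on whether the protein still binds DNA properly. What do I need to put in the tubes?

My rates will come from RAD51 hydrolyzing ATP on DNA, so the amount of DNA matters. Surplus long ssDNA slows wild type, enough to conceal one variant's almost twofold deficit. Mine could be concealed too.

Coinciding peaks in DNA titrations wouldn't establish normal binding, so I need a gel shift. Extra negative charge might keep complexes near free DNA, which means scoring how much protein forms them and disregarding distance moved.

I'll book that gel and compare turnover at saturating ATP with 2 μM protein and 6 μM nucleotides, or three per protomer.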